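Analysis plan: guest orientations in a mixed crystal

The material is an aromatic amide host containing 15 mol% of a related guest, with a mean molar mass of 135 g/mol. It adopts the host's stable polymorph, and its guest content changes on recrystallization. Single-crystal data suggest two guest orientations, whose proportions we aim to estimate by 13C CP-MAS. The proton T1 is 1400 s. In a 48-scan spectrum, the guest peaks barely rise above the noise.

Collecting 30,000 scans on this powder would take nearly two years. We will therefore dry-mill it with copper(II) chloride, which can lower T1 to around 1 s while retaining the polymorph, reducing acquisition to about 11 hours.

After reserving untreated material and recording its powder pattern, we will combine 150 mg with 2.4 mg of anhydrous CuCl2 (1.6 mol%). The mixture will be ball-milled for 30 minutes at 30 Hz with no liquid.

Because this recipe is not widely validated, the product must show no new reflections, amorphous halo or peak shifts indicating altered guest content. Failure will prompt gentler milling of fresh material.

Saturation recovery will cover 0.01–30 s logarithmically, with extra points at 300 and 3000 s to expose undoped regions. Slow recovery will prompt more milling or copper, followed by renewed structure and linewidth checks.

We will acquire at a recycle delay of 1.3 × T1 and deconvolute the guest peaks. The populations will be compared with the undoped single-crystal refinement, because powder diffraction cannot establish that they survived milling.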